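Read hastily, a fluorescent spot on the wrong half of a duplicated chromosome says that DNA has been swapped. In strand-specific staining of fly testes, it may reflect the fixative. Strong acetic acid produces false spots, probably by nicking DNA so that an enzyme digests a strand it should spare.

Synthetic chemists can be fooled as well. A hot sulfur reagent, intended to clip methyl groups from certain linked rings, can remove a sulfur atom and forge another ring. Routine spectra resemble those of the desired product. In each case, a forceful step does unadvertised chemistry with a believable outcome.

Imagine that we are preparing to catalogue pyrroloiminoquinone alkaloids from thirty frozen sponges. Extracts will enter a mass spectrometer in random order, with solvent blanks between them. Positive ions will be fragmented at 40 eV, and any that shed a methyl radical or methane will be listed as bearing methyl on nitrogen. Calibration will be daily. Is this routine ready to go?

It treats the debris of a violent event as an inventory of the original parts, although energised molecules can rebuild themselves before breaking. Our collisions stand where the acid and hot reagent stood, and the believable outcome is methyl loss. Makaluvamine I, which has no methyl group, gives both losses, apparently through rearrangement of its core. The catalogue would overstate methylation, and blanks would give no warning.

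The listing rule must change first, because these losses cannot prove N-methylation. Identify each alkaloid's class, then seek an extra CH₂ (14.0157 daltons) in its intact formula and core fragments, or a match to an N-methyl reference spectrum. Verify the rule with makaluvamine I and its methylated relative, A. Mark qualifying entries "putative N-methyl", and leave those supported only by methyl loss unassigned.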